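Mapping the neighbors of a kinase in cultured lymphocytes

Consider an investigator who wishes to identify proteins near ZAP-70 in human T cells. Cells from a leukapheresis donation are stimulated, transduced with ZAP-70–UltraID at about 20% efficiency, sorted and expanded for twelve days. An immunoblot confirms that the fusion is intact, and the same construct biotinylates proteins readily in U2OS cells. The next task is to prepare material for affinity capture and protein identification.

Labeling conditions do not transfer reliably from cell lines to expanded primary T cells. Exposure to 50 µM biotin for 10 minutes may yield nothing above background, which is easily misread as a defective fusion. Both concentration and duration should therefore be raised.

Supplement the culture to 500 µM biotin from a water-based stock and incubate for 16 hours at 37°C. Where a particular phase of activation is of interest, use about 2 hours instead, since longer incubations pool neighbors over time. Retain normal growth medium throughout, as biotin withdrawal can itself stress T cells. Remove unincorporated biotin by repeated washing before lysis.

These values rest on little evidence and should be checked for each bait. Cross two concentrations, 50 and 500 µM, with the two incubation times. Include equally activated untransduced cells and a size-matched inert fusion, each with and without supplementation. Adopt the smallest exposure that produces a clear, bait-specific streptavidin pattern without altering viability, CD69 or cytokine secretion. Enrichment of established partners, such as the CD3 zeta chain, and an independent repeat then support the resulting protein list.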